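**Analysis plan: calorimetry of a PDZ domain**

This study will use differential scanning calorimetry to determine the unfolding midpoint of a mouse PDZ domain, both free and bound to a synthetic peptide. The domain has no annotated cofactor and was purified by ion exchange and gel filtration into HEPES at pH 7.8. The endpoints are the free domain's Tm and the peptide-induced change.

Because stray metal can survive purification and stabilize the fold, direct scans alone could overstate Tm. We will therefore compare untreated material with protein, buffer and peptide separately treated with buffer-equilibrated Chelex (50 mg/mL, one hour). After resin removal, triplicate scans will use matched pH, concentration and scan rate. The size of any effect cannot be predicted, so we will measure Tm(untreated) − Tm(treated). Differences clearly exceeding scatter will prompt checks with 1 mM EDTA, repeat treatment and one equivalent of the suspected metal. Both endpoints will be reported from treated material.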